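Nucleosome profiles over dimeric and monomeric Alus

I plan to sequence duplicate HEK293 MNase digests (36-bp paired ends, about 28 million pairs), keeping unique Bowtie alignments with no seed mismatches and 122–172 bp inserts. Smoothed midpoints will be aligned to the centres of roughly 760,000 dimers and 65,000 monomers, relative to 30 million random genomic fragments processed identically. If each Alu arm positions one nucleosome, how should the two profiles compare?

Let's start with what we count: midpoints of fragments that survive MNase, fall within the size window and map uniquely. We want protection to shape that count, so we should ask what we'd see with no positioning at all.

Mapping alone would give us bumps, because 36-base reads inside young Alus are often ambiguous, while pairs reaching into unique flanks survive. That could be large in raw counts. But our random fragments pass through the same alignment and size filters, so they suffer essentially the same losses, and dividing by them should flatten that pattern. Most Alus are also diverged enough for many pairs to map. Before filtering, each library supplies roughly 600 midpoints per base position over monomers and 7,000 over dimers, so even substantial losses leave a usable ratio, although it mainly represents older copies.

We also have MNase's preference for AT-rich DNA, which random fragments don't reproduce. Cutting at the A-rich linker and tail could sharpen arm-centred peaks. However, unprotected DNA is largely destroyed in a mononucleosome digest, so the surviving fragments should be mostly nucleosomal. This affects peak heights more than the expected arrangement, and a naked-DNA digest would measure its contribution if we wanted to argue backwards from peaks to positioning.

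So, if each arm positions one nucleosome, we should see two peaks over dimers, roughly 75–85 bp either side of a central trough, and one peak near the centre of monomers. Any phased neighbours should give weaker flanking peaks. The monomer profile will be about three to four times noisier, but the two-versus-one contrast should be clear.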